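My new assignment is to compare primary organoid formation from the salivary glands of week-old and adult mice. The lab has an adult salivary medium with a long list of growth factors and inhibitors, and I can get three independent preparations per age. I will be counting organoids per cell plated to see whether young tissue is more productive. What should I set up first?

In mouse pituitary, complete adult medium lowers day-seven yield without detectably changing adult yield. That is unproven for salivary gland, so I will pilot it. I will split every preparation between our medium and supplemented serum-free base with 200 ng/ml RSPO1, 50 ng/ml EGF, 10 µM SB202190 and 100 ng/ml cholera toxin, matching seeding and counting day. If differences stay within preparation scatter, I will report both without excluding inhibition. If either age drops, I will retest our medium with single omissions. If either improves and neither drops, the lean medium becomes my main comparison.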